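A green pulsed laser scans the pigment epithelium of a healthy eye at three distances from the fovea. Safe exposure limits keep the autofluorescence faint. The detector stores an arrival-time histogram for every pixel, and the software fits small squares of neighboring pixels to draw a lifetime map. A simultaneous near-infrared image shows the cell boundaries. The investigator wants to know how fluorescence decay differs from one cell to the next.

Ignoring background and instrument response, the expected counts follow h(t) ∝ a₁exp(−t/τ₁) + a₂exp(−t/τ₂). With a₁ + a₂ = 1, the mean lifetime is τm = a₁τ₁ + a₂τ₂.

Counts are Poisson distributed, so a bin expecting n photons has relative noise 1/√n. The late bins, which constrain the slow component, are therefore poorly measured in small squares.

Independent Poisson counts add. Therefore, sum the raw histograms inside each complete cell, omitting its one-pixel border, and fit sums of at least 300 photons by maximum likelihood.

If sparse fits underestimate the tail, pooling should raise τm. Dim retinal recordings do tend to shift upward, although this explanation is untested and laboratories report mixed results. Measure your offset by fitting identical recordings both ways. Then thin the pooled counts and change the estimator, since either can alter it. Use one method at all three locations.

Amplitudes and lifetimes can still compensate for each other during fitting, so individual components repeat poorly. Weighted averages avoid that trade-off. Hence, compare cells using the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times the repetition rate.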